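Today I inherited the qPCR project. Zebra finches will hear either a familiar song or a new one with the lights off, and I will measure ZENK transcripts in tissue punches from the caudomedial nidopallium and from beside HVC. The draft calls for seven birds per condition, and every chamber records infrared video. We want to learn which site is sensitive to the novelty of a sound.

If one song provokes more hopping, movement-induced ZENK beside HVC could pass for novelty sensitivity, and a homogenized punch cannot reveal the difference. Darkness won't keep the birds still. I'll score movement blind, including the preceding hour, fix a cutoff from resting controls before running plates, and compare only awake, nonsinging birds below it. Movers get their own analysis. Keeping seven means testing about 7/p per condition, where p is the fraction qualifying. Fourteen or more is only a rough guess, so I'll pilot both songs.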